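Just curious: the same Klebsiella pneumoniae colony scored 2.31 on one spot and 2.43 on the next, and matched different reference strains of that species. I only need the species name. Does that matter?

No, it doesn't matter, and you can report Klebsiella pneumoniae. Both scores are well above the usual Biotyper species threshold of 2.0, and both spots agree on the name.

A difference of 0.12 is ordinary variation between spots. Each one gets a slightly different amount of cells and forms different matrix crystals, so a few weaker peaks come and go. The library holds several K. pneumoniae reference strains with very similar spectra, and those small changes are enough to shuffle their order. The top match is only the closest library entry for that particular spectrum. It doesn't mean that your isolate is that strain or that the colony is mixed, and the higher score says nothing about virulence or resistance.

If your records need a single score, follow your lab's convention, which is commonly to take the higher of the two, and leave the reference strain name out. There is no need to repeat the spots or do an extraction. A repeat is worthwhile when scores fall below 2.0 or when two spots give confident matches to unrelated species, and neither happened here.

The one limit on the name is that K. pneumoniae has very close relatives, particularly K. variicola and K. quasipneumoniae, which some library versions don't separate reliably. That has nothing to do with your two scores and rarely matters for routine work. If your software adds a comment to that effect, or your lab normally reports "K. pneumoniae complex", use that wording.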